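Pixels can keep flickering in videos of airway tissue that a detergent has mostly killed, possibly because debris moves. Software then reports both a respectable ciliary beat frequency and a sizeable beating area. Two results drawn from one signal can be wrong together, so neither vouches for the other.

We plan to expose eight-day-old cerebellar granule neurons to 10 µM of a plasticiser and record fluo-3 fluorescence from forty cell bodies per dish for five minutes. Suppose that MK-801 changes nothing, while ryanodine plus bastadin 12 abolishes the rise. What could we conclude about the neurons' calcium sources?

| Part | Airway | Neurons |
|---|---|---|
| Agreeing results | Frequency and area | Two blockade outcomes |
| Common signal | Pixel flicker | Somatic fluorescence |
| What can escape | Tissue death | Influx, probably in neurites |

Concluding "no influx" could therefore discard a real route. Granule cells can give exactly this somatic pattern while taking up substantial calcium through NMDA receptors.

Report that the somatic rise depends on stores and that receptor involvement elsewhere is unresolved. Then repeat at several concentrations, measuring neurites and the whole field as well. Check the negative directly with ten-minute ⁴⁵Ca uptake, with and without 0.5 µM MK-801. Subtract the MK-801-only control, because the blocker can halve basal uptake. Block of the evoked uptake would implicate NMDA receptors.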